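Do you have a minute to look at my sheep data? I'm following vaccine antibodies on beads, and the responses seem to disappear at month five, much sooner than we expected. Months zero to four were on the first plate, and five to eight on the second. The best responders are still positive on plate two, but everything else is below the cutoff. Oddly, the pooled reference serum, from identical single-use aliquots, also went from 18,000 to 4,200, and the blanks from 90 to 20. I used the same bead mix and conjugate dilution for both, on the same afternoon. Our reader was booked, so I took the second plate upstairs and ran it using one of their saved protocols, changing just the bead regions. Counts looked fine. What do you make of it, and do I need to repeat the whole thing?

This looks like a lower detector gain on the upstairs reader, and you probably don't need to repeat everything. Your reference fell 4.3-fold and your blanks 4.5-fold. The sheep can't have affected either, and that nearly identical drop suggests the whole plate was scaled down, pushing modest positives below a cutoff that belongs to plate one.

Compare the settings in the two run files. On a Luminex 200 or Bio-Plex, the high and low reporter gain settings (called PMT or RP1 target) differ by about this much, and the saved protocol would have carried its own setting over. If they match, check both readers' calibration records and whether they're the same model. A conjugate or incubation error is less likely, as it wouldn't usually lower blanks and reference so evenly.

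If you still have plate two and it has been cold and dark, reread it on your own reader with your original protocol as soon as possible. Resuspend the beads in about 100 µL of assay buffer, shake for a few minutes and check that you get at least 35 to 50 per region. A reference near 18,000 and blanks near 90 would settle it, and you could use that read. If they stay low, the plate has either aged or had an assay problem, and needs repeating.

If the plate is gone, subtract each plate's blank and express the samples and cutoff as a fraction of that plate's blank-subtracted reference. That amounts to multiplying plate two by about 4.3. Treat this as provisional, since it rests on one bright reference, and confirm it by running months four and five together from six to eight sheep spanning the response range. If those agree with the rescaled values, keep the data. Otherwise, rerun plate two's samples.

Don't conclude anything about waning until then. Next time, keep all of each sheep's bleeds on one plate, so a plate difference can't mimic a change over time.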